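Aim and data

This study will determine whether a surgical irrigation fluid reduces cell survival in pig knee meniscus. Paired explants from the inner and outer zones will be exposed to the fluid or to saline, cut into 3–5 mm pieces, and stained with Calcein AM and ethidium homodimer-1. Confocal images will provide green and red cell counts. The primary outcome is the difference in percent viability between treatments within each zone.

No zone will be analysed until freshly dissected tissue from that zone reads above roughly 85% viable and killed tissue reads near zero. The fresh control is essential because killed tissue cannot reveal unstained living cells. In the similarly fibrous outer annulus of the disc, calcein can fail even in small pieces while ethidium works, making tissue that is about nine-tenths alive look almost entirely dead. Such an error could conceal any harm from the fluid.

If all fresh controls pass, we will stain directly. Otherwise, both treatment groups and the controls will first receive 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. Because this treatment has only limited support, from bovine discs, the controls must then pass in meniscus. We will also check for dead cell loss by comparing red counts between digested and undigested killed pieces.

Imaging settings will be fixed using both controls. Viability will be 100 × green/(green + red), from at least three fields per piece, excluding cut margins. Paired differences will be calculated per animal.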